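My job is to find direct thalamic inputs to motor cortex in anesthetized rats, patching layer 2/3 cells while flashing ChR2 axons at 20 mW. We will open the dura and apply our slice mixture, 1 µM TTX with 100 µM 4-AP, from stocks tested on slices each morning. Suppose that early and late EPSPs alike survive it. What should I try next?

Spoiled TTX is the obvious suspect, but the morning test excludes that. What bothers me is that the recipe comes from another preparation. A dose that floods thin tissue may fall short in an intact organ, and a rescue step needed in one may be pointless in the other. Here deep neurons might keep firing, encouraged by a convulsant, and I would count relayed input as direct.

In living mouse motor cortex, 1 mM topical TTX alone removes indirect EPSPs, while direct ones persist under light this strong. Why slices differ isn't established, so for rats I can only suspect the same.

I'll drop the 4-AP, record baseline latencies, apply 1 mM TTX, and repeat the flashes once current injection no longer evokes spikes. A known direct input should survive. If it doesn't, I'll check light and expression before reconsidering 4-AP. With about 15 cells, I'll look for a pre-drug latency cutoff, perhaps near 5 ms, and if it separates surviving from vanishing responses, use it to classify later cells without drugs.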